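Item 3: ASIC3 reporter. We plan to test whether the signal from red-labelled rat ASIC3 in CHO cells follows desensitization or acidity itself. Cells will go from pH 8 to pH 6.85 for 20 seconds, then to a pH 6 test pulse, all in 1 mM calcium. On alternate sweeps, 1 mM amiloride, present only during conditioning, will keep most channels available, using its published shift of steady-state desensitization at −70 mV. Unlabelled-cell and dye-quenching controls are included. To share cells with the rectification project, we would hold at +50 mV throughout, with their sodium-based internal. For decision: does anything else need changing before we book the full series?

Your comparison depends on amiloride keeping channels available at pH 6.85, so that alternate sweeps have the same acidity but different amounts of desensitization. The shift you are relying on was measured at −70 mV. Amiloride is positively charged at your conditioning pH and blocks the pore from outside, within the membrane field, so a negative interior draws it in and helps hold it there. At +50 mV, that site will be less favorable.

Whether this removes the protection depends on how the shift arises. If amiloride in the pore hinders desensitization, depolarization should weaken the effect. If it acts through an extracellular site outside the field, more could survive. A concentration of 1 mM offers some margin for block, but substantial block does not guarantee protection over 20 seconds, when channels can slip into desensitization whenever the drug leaves. The published shift therefore cannot be assumed at your holding potential.

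That failure would be misleading. Both sets of sweeps would desensitize and give similar fluorescence, just as you would expect from a reporter of acidity alone. Your pH 6 test pulse would reveal the lost protection, but you would still have a series without the contrast it was meant to create.

The other concerns are reasonably covered. Unlabelled cells address background fluorescence, and the quenching controls address direct effects on the dye. Calcium affects ASIC3 gating, but it stays at 1 mM throughout. Leaving amiloride out of the test pulse lets block reverse. The sodium-based internal should put reversal near zero, so +50 mV would give measurable outward current, and the same solution will give inward current at negative potentials. You can therefore share cells without sharing the holding voltage.

Change the reporter sweeps to −70 mV, including conditioning and the test pulse, and run the rectification measurements as a separate block in the same cells. Book the series on that basis.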